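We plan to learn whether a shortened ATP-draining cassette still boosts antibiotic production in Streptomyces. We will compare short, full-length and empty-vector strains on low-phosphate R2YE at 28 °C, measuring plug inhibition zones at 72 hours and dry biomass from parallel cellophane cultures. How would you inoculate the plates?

Unequal growth is the usual concern, but your biomass measurements will reveal that.

I would think more about whether the growth conditions can duplicate your intervention, because an effect shrinks when the reference group shares its cause. In legumes, the little nitrate in routine nutrient solution already represses certain nodule genes, so tests of added nitrate understate its power. Your equivalent is crowding, which probably drains energy through starvation. With all three strains producing, a working cassette could seem dead.

Inoculate sparsely, because a thick lawn can induce antibiotics by itself. Spread about 10³ viable spores on each 20 mL plate, and resist adding more for early confluence. This doesn't hold in everyone's hands, so include 10⁴ and 10⁵, and judge the short cassette where the full-length one clearly beats the control. Confirm negatives by LC-MS, as matching zones can hide unequal production.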